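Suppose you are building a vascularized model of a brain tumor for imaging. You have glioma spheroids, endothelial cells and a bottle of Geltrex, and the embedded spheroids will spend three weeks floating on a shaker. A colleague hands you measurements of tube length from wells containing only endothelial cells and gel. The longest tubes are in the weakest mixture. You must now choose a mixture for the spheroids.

Most people would pick the longest tubes, but that treats the gel as the vessels' permanent home. Think of it as packaging. As it wears away and the spheroid enlarges, endothelial cells can land on tissue and link up there, even after doing poorly in gel alone. The packaging must survive shaking, and at 60% it tears readily.

So try four volumes of Geltrex to one of cell suspension, making 80%. We are borrowing this from limited brain organoid experience, so check droplet survival and CD31 networks on shaken spheroids. Weaken it only if networks disappoint and weaker droplets endure.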